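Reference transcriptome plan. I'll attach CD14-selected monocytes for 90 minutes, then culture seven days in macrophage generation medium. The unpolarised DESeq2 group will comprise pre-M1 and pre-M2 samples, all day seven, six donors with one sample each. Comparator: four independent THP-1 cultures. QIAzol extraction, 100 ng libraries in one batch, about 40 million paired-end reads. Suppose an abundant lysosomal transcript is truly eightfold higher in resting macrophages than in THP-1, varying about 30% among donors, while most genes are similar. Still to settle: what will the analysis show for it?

What I'm measuring is this transcript's share of the reads, rescaled by DESeq2's size factors. Could a difference in library composition mimic or hide the change? Since most genes are similar, median-of-ratios normalisation should hold, and an abundant transcript will have thousands of counts, with no saturation. If there were no real difference, I'd expect a log2 fold change near zero.

I also wonder whether pooling pre-M1 and pre-M2 samples blurs the reference. Both are day-seven cells in the same medium that have received no polarising stimulus, so the labels only describe their intended fate. Separate preparation could introduce an offset, but it would need to be severalfold to threaten this result, which doesn't fit a spread of about 30% among donors. One sample per donor also keeps the six independent.

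That spread gives me a standard error of roughly 0.2–0.25 log2 units, allowing for similar or smaller variation in THP-1, against a true effect of 3.

I therefore expect the transcript to be called clearly higher in macrophages, with a log2 fold change near 3, roughly six- to elevenfold, and an adjusted p-value far below 0.05. I'd keep the pooled group as planned.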